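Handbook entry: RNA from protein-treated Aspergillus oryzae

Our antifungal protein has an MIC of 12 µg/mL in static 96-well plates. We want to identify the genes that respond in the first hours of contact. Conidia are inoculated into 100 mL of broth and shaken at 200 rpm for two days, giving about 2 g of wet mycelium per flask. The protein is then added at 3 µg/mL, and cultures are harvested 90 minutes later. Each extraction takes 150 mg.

Use the planned quarter of the MIC. A plate MIC can be a poor guide when an antifungal protein enters shaken flasks together with the conidia, because even a sixtieth of it may then prevent growth. Here the protein goes into two-day-old cultures. The material for extraction already exists, so there is no need to search for a much lower dose that permits growth.

1. Grow one treated and one control flask for each of at least three biological replicates. A flask supplies over ten times the mass required, so extra flasks for pooling are unnecessary.
2. Check that the cultures look alike before treatment, and assign them to groups at random. Existing differences in growth could otherwise be mistaken for a response.
3. Add 300 µg of protein to each treated flask, which gives 3 µg/mL in 100 mL. Give controls the same volume of protein buffer, so that both groups experience the same handling.
4. Return the flasks to the shaker for 90 minutes. Stagger the additions to match the time needed for harvesting, so that exposure is equal throughout.
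5. Filter, blot and freeze the mycelium promptly in liquid nitrogen, because transcript levels keep changing while samples wait.
6. Extract RNA from 150 mg portions, processing treated and control samples together to avoid confusing treatment with extraction batch. Check RNA integrity before measuring expression.
7. Keep treated samples even if they looked just like the controls. Brief exposure can alter transcription without any visible change.
8. Report the results as the acute response of established mycelium. Genes induced by a short treatment can behave quite differently during continuous exposure, so the timing belongs with the conclusion.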